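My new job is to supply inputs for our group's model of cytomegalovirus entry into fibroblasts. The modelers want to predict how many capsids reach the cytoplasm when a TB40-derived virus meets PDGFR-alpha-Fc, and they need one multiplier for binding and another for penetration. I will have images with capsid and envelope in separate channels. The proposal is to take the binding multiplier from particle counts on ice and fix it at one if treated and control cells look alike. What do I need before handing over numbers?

A particle count describes binding at the temperature where it was made, and the model is meant to describe 37°C. There, this decoy leaves fibroblasts with about half as many particles. It seems to spare binding on ice, although that evidence is thin and comes from unmatched conditions. If I fix the first multiplier at one, I will either predict twice too many capsids or push the whole block into penetration. So my inputs must come from warm cells.

I will preincubate virus for two hours with decoy, buffer or an inactive protein, then put it on fibroblasts for 20 minutes at 37°C. I will replace the inoculum with medium containing the same treatment and fix 100 minutes later. In each cell I will count every particle and score capsids without envelope as penetrated.

That gives me two treated-to-control ratios, one for particles per cell and one for penetrated fraction. Their product estimates relative capsid delivery. I expect roughly a half times a quarter, or an eighth.

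Can I call the first ratio binding? Not yet, since particles might attach normally and disappear during the chase. I need one stock, one dose and one staining procedure across three exposures: 20 minutes on ice, 90 minutes on ice and 20 minutes at 37°C. Each gets coverslips fixed at once and coverslips fixed after the chase.

If no arm shows a deficit, the usual cold assay can supply the binding term. If ice shows one at 20 minutes but not 90, future cold measurements should be short. If it appears only after the chase, I will ask the modelers to add a loss term for detachment or degradation. If it appears immediately and only in the warm, I will give them that immediate warm ratio as the attachment multiplier, with penetration as a separate input.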